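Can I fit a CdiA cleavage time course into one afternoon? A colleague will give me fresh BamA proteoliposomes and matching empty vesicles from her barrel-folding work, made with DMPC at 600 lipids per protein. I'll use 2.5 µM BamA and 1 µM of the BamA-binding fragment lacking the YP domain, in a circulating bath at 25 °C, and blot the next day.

Temperature drift near the lipid's melting point is the usual concern, but your bath takes care of that.

Borrowing vesicles made for a protein's other activity can be costly if the new reaction doesn't tolerate their composition. CdiA probably inserts itself after docking, and E. coli polar extract, though good for folding, gives no detectable cleavage however you space your samples.

Your colleague's vesicles are DMPC, however, which is the best lipid known for this fragment at this temperature. Use them as they come, and sample at 0, 30, 60, 120 and 240 minutes. By the end of the afternoon, expect over 70% cleavage with BamA and about a tenth in the empty vesicles.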